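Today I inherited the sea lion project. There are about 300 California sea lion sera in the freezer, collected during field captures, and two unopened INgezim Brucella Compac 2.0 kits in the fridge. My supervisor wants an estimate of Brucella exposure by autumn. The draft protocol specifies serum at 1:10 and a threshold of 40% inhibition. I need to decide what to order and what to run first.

That 1:10 comes from livestock. A blocking assay will give me a reading for any species, but it scores anything that obstructs its antibody as inhibition. In dolphins, livestock dilutions create false positives, probably through nonspecific or cross-reactive blocking. Their provisional setting is 1:20, and going further starts to lose infected animals. I cannot assume sea lions behave identically, so I need my own titration.

Reference sera are therefore my first order. Positives must come from culture-confirmed sea lions. For negatives, I need dozens of animals in human care with no wild contact, no compatible history and previous negative tests. My field samples cannot fill that role because their status is unknown.

I will run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40, then plot inhibition, calculated as 100 × (1 − sample optical density / negative control optical density). Of the dilutions leaving every negative below 40%, I will keep the one that finds the most positives. I will check it on independent sera if available and report confidence intervals. Then I can thaw the survey.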